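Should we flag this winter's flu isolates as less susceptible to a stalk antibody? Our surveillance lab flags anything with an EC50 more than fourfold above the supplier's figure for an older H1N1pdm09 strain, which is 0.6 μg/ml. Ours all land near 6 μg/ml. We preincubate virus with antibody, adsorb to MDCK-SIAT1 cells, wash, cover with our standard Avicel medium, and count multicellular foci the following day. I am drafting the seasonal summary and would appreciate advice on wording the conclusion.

Best answer: Hold the flag until you have measured the isolates and the older strain together with antibody in the overlay.

An infection becomes a countable focus only if it spreads. Stalk antibody left on the cells can prevent that, possibly by binding newly made hemagglutinin. Washing it off can cost about an order of magnitude in apparent potency. If the supplier kept it present, timing alone could explain your whole gap.

1. Ask the supplier when antibody was present and what counted as a focus.
2. Set up each virus in three arms, at least in triplicate: antibody throughout, antibody in the overlay alone, and your present washout procedure.
3. For the first two arms, use eight threefold dilutions from 30 to 0.014 μg/ml. Extend the washout series to about 60 μg/ml to capture a shifted curve.
4. Adsorb to confluent cells for one hour at 37°C, aiming for 30 to 60 foci per untreated well of a 24-well plate.
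5. Replace the inoculum with 0.5% Avicel. In the first two arms, it must contain the full final antibody concentration. Wash the third arm and give it plain overlay.
6. Stain for nucleoprotein after 16 to 20 hours. Count clusters of at least five cells, fixing that rule beforehand.
7. Fit 100 × (1 − treated foci / untreated foci) against log concentration, then divide each EC50 by that virus's continuous-exposure value.

A large washout ratio means your procedure was understating potency. An overlay-only ratio near one, within replicate variation, means you can skip preincubation in future. This behavior is documented for just one antibody and cell line, so you need those checks.

Finally, divide each isolate's continuous-exposure EC50 by the older strain's value from the same run. Apply your fourfold rule to that ratio, and give the timing and focus definition in the summary.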